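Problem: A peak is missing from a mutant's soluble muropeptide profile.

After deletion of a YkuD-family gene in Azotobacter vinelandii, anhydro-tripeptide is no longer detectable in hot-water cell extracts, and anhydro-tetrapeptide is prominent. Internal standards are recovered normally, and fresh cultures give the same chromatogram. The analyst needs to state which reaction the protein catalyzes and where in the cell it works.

Possible cause: The wall may have stopped supplying tripeptide. Periplasmic L,D-transpeptidases generate tripeptide stems that turnover later releases, so their loss can imitate a cytoplasmic L,D-carboxypeptidase defect. Repeating the extraction cannot separate these causes, and boiling pools both compartments.

Action: Make three comparisons with the parent.

1. Quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. A large rise in the former with a drop in the latter means untrimmed peptide is being recycled, as expected without the carboxypeptidase.
2. Isolate sacculi and profile a muramidase digest. A transpeptidase mutant should lose 3-3 cross-links and tripeptide stems, whereas a carboxypeptidase mutant should keep its 3-3 links.
3. Remove ampG from each strain to stop fragment import, and sample both pellets and spent medium. Matching anhydro-tetrapeptide levels support a cytoplasmic role. A continuing gap suggests that the protein acts before uptake.

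Limits: These signatures come from a single species. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl ligase that rejects tetrapeptides could blur them. If results conflict, leave the assignment open, check for a signal peptide, and assay the purified protein beside a known carboxypeptidase.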